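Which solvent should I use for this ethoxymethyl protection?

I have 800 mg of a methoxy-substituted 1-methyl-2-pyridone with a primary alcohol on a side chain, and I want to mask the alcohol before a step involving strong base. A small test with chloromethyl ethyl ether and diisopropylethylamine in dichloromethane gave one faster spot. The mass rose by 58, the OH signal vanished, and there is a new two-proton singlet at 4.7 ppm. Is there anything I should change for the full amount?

Stay with dichloromethane and repeat what you did. Solvent choice becomes critical with this reagent when a pyridone has a free NH and can react at either nitrogen or oxygen. In that case, dichloromethane or silver carbonate can favour the N-protected isomer, which may fail in later anion chemistry, and you would try the amine base in DMF. Your ring nitrogen already carries a methyl group, so that competition is absent and this is a routine alcohol protection.

Dissolve the alcohol in dry dichloromethane, add the base, cool in ice and add the chloromethyl ether dropwise, using the same proportions as in your test. Work in a fume hood, because the reagent is a volatile carcinogen. Let the mixture warm to room temperature and follow it by TLC. Quench by stirring with aqueous sodium bicarbonate, then extract, dry and run a column. Avoid strong acid, which cleaves the acetal.

The lost OH signal and the singlet at 4.7 ppm are just what the protected alcohol should show, so you can accept that assignment.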